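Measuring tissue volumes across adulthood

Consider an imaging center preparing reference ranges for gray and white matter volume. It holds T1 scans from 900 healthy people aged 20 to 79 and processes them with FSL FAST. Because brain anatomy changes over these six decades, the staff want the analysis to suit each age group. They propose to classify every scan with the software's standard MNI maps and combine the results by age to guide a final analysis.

Averaging suppresses errors that differ between people and preserves those they have in common. MNI priors introduce the second kind, apparently favoring white matter over gray, even when restricted to initialization. Sorting the outputs by age helps, but leaves some inherited bias. The remedy has two essentials: make the priors from segmentations that used none, and keep them active in the final classification.

Begin by forming five- or ten-year age bands. Either width is suitable, so use decades if narrower bands would hold fewer than a few dozen scans.

Next, run FAST without priors on every bias-corrected, extracted brain in its native space. Retain the partial volume maps. Look for systematic faults, such as lesions counted as gray matter, since these would also survive averaging.

To construct a band's template, normalize its scans to a common gray matter intensity, align them rigidly to MNI so that brain size is unchanged, and take the mean. Alternate nonlinear registration with averaging at progressively finer scales. Stop when the root mean square change between templates levels off. Move each person's partial volume maps through their final transform and compute one mean per tissue.

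Register these means to each individual and segment again. Option `-A` names the custom priors, `-a` supplies their transform, and `-P` extends their influence beyond initialization. Omitting `-P` can forfeit the benefit of matching by age.

Finally, validate on manually labeled scans excluded from the templates. For automatic mask A and manual mask B, Dice overlap is 2|A∩B|/(|A|+|B|). Calculate it and the signed volume difference for gray and white matter separately, including prior-free and MNI-seeded baselines. An improvement over prior-free results is expected for gray matter only. Direct evidence is sparse in older people, so the center should include them among its labeled scans. Diseased brains and other software require separate validation.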